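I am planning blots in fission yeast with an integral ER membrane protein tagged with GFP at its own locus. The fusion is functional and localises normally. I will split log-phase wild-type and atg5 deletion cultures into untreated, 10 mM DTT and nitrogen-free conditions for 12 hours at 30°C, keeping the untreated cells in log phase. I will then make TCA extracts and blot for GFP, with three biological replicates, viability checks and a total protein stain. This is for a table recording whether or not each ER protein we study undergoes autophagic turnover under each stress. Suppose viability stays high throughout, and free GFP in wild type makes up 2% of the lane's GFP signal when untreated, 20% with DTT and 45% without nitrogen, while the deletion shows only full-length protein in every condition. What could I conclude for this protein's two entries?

Free GFP appears when the fusion reaches the vacuole, where the compact GFP fold outlasts the protein attached to it. Could anything else produce your band? Twelve hours in DTT is harsh, and dying cells can release proteases, but your viability stays high, and TCA stops proteolysis during extraction. More tellingly, the deletion goes through the same stresses and extraction without yielding any free GFP. Cleavage at the ER, or delivery to the vacuole through endosomes, should generally continue without Atg5, so neither explains the band well.

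Growth deserves a closer look. Your untreated cells keep dividing and diluting their free GFP, whereas starved cells arrest and DTT probably slows division, so the fraction could rise without autophagy speeding up. With a doubling time near three hours and stable GFP, a steady 2% implies that about 0.5% of the fusion is processed per hour. Twelve hours at that rate without growth would bring you to roughly 8%. That makes the fold increases poor measures of rate, but it falls well short of 20% or 45%. Besides, GFP accumulating that way would still come from autophagy during the stress, which is what your table records.

Could the fraction rise just because full-length protein disappears by another route, leaving old GFP behind? To turn 2% into even 20%, more than nine tenths of the fusion would have to vanish while the free band gained nothing. Such a collapse would be obvious against the total protein stain you already have planned.

Nitrogen starvation also drives bulk autophagy, and Atg5 is needed for both bulk and selective routes, so these blots cannot tell you whether the protein is singled out, or whether autophagy is its main route of disposal. Neither entry makes those claims, though.

If the pattern holds across your three replicates, you can confidently enter yes for DTT and yes for nitrogen starvation, meaning that the protein undergoes Atg5-dependent autophagic turnover under each. Run the experiment as you have designed it.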